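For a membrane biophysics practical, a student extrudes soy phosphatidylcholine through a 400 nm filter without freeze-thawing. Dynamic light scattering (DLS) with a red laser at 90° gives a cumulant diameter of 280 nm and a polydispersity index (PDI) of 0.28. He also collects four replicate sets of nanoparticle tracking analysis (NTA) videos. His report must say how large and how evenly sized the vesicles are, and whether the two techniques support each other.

**1. How should he obtain comparable numbers from the videos?**

He should estimate the number-weighted distribution by iterative maximum likelihood. Beginning with equal probability in every size bin, he iterates until chi-squared between the measured and predicted histograms of mean squared displacement changes by less than 1%. Turning each track straight into a diameter usually overstates the variance. An imposed lognormal tends to lower it by a fifth to a third, and is acceptable only if its likelihood is comparable.

Next he normalises the counts, pᵢ = Nᵢ/ΣNᵢ. Using bin diameters dᵢ, he calculates the mean, m = Σpᵢdᵢ, and relative variance, RV = Σpᵢ(dᵢ − m)²/m². These are compared directly with the cumulant diameter and PDI, respectively.

**2. Since DLS weights by intensity, should he reweight the NTA distribution first?**

No, and this is his most consequential decision. The thin-shell weight, d⁴[sin(qd/2)/(qd/2)]², where q is the scattering vector, favours diameters around 225 nm in this geometry and drops to zero around 350 nm. Probably because it trims both tails, the converted RV typically ends up about 40% short of PDI. His broad sample would look much more even than DLS indicates. Conversion would neither close the gap between means nor recover vesicles the camera missed.

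**3. What should he expect and report?**

Unconverted RV usually falls within 0.05 of PDI, on either side. The NTA mean is ordinarily up to 20% lower, but at a PDI this close to 0.3 it can be 25–40% lower. Larger discrepancies call for running monodisperse beads on both instruments and looking for aggregates.

He should report means and widths across replicates, label their weightings, and call the sample polydisperse if RV also lies well above 0.1. Agreement does not prove either width true. These expectations rest on limited evidence, so with other angles or particles he should test both weightings against DLS over several preparations.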